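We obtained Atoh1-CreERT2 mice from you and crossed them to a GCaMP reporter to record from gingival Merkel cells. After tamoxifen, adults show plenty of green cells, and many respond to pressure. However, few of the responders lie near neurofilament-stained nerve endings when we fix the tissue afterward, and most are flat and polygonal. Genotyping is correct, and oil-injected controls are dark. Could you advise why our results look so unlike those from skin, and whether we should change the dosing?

Most of your responders are probably keratinocytes, which are flat, polygonal and mechanosensitive. Though selective in skin, Atoh1-CreERT2 can label mostly non-Merkel cells in the mouth, possibly through progenitors, so more tamoxifen is unlikely to help. Dark oil controls show that labeling needs tamoxifen, but not that it is Merkel-specific.

1. Stain for GFP with K8 or K20, alongside skin as a positive control, and count the fraction of green cells that stain. Keratin staining is the better test, since neurofilament can miss fine terminals.
2. If most are negative, switch to VGLUT3-Cre, validate it likewise, and analyze only clustered cells, since scattered gingival ones are mostly not Merkel cells. Alternatively, identify Merkel cells with Atoh1-GFP and record with a red calcium dye.
3. Meanwhile, imaging three to five days after a single dose might limit labeling of progenitors' descendants. Report responders as labeled epithelial cells unless individually confirmed by staining.

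If they are positive, you may have poorly innervated gingival Merkel cells, and can keep your driver and dosing.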